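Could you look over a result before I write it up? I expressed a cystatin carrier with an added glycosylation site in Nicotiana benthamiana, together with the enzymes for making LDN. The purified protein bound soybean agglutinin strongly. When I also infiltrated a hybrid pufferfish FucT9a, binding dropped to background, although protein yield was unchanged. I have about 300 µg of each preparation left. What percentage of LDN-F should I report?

Give no percentage yet. The lectin goes silent when GalNAc is masked by fucose, but also when GalNAc is missing. Expect this enzyme to give limited LDN-F and substantial fucosylated terminal GlcNAc.

Blot both preparations with anti-LDN-F. Then record spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, checking that the control digests completely. Both fucosylated products survive, but fucosylated GlcNAc is 203 Da lighter. Report each as an approximate share of total glycan intensity after digestion. For mostly LDN-F, try schistosome FucTD or FucTE and measure again.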